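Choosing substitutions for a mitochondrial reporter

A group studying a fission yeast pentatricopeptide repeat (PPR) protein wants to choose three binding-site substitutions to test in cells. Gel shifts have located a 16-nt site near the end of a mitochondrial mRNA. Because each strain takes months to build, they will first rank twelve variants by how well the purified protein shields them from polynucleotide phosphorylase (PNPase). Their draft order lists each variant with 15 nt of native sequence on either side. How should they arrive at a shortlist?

A ranking is possible only if the wild-type RNA is measurably protected, so the first task is to remove the downstream flank. PNPase is processive. Once engaged on a 3′ tail, it can degrade straight through a short occupied site, probably by displacing the protein. A tail of around 8 nt may be enough. Wild type and variants would then vanish alike, and the shortlist would reflect noise.

1. End every RNA 0–1 nt after the site, with a 3′ hydroxyl. Up to 2 nt upstream should suffice.
2. Include the whole native motif. Allow roughly one nucleotide per PPR repeat, remembering that searches can miss fungal repeats.
3. Begin with the wild type. Incubate trace 5′-labelled RNA with about 1 µg protein in 15 µL for 20 minutes on ice.
4. Digest with 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate.
5. Run a denaturing gel. Calculate survival as the full-length signal with protein and PNPase divided by that with protein alone, which accounts for contaminating nucleases. Expect no shorter band, and possibly only partial protection.
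6. Confirm that the RNA is degraded when BSA replaces the protein, that survival rises with protein dose, and that a nonbinding RNA of similar length and composition is unprotected. If protection fails, run a gel shift on the same RNA.
7. Measure the variants with identical ends, and shortlist those that reproducibly lose the most protection.

If the reporter design also requires a boundary, map it separately with yeast Dis3 and an RNA carrying about 9 nt upstream and 12 nt downstream. The expected product is the upstream flank plus the site plus 3–5 nt, here 28–30 nt.

Evidence for the tail effect is thin, and results differ between laboratories. Some tight binders do stall PNPase on tailed RNA, so check the wild type with and without a tail before ordering the panel. Protection shows binding, and only the strains can establish a stabilizing role in cells.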